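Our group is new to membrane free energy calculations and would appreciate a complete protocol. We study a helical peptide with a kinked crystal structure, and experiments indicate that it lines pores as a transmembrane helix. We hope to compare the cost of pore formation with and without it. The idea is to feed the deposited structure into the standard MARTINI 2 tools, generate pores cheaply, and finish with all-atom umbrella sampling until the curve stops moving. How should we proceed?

Change two things: specify a continuous helix yourselves, and judge the result by peptide shapes as well as curve stability. Automatic tools may interpret the kink as a turn, creating a flexible joint. Peptides can then become stuck in the pore with both ends facing one side. These U shapes are poorer pore stabilizers and can last microseconds, so a motionless curve may conceal an excess of tens of kJ/mol.

1. Set every residue to helical in the coarse-grained topology. Retain a joint only with evidence of a sharp bend within pores. Unrestrained all-atom peptides can flex later.
2. Track ξ, the smoothed share of a transmembrane cylinder's slices occupied by water or phosphates. Use thicknesses of 0.2 nm (coarse-grained) and 0.1 nm (all-atom), with enough slices for a flat, bare membrane to score about 0.2.
3. Start with peptides adsorbed to a single leaflet. Drive ξ to 0.7 across 50 ns with a 30,000 kJ/mol force constant. Maintain it for 5 µs, which matters particularly in thick or cholesterol-rich bilayers. If no peptide lines the opening, start over and aim 0.025 higher.
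4. Reach ξ = 1 through steps of roughly 0.1, each lasting 500 ns.
5. Select windows every 0.05 as far as 0.7, then every 0.025. Run each for 500 ns and backmap, counting spanning and U-shaped peptides before and afterwards.
6. Simulate about 50 ns per all-atom window, applying 5,000 kJ/mol for ξ ≤ 0.7 and 10,000 kJ/mol otherwise. Remove the initial 10 ns and merge the rest by weighted histogram analysis.
7. Complete three independent preparations and a control lacking peptide. Confirm that tilts stabilize and that the slope eases when peptides join the pore.

The helical default rests on limited, qualitative evidence, and results differ among labs. Where affordable, test it by repeating the work with the kink as a hinge. Report the two separately and compare their structures with your experiments, since the smaller free energy is not necessarily the true one.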